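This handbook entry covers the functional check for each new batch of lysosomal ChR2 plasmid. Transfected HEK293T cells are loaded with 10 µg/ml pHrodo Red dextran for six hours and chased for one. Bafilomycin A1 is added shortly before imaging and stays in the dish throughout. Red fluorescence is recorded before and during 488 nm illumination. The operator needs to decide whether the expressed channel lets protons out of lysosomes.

Read this assay in the usual way, with proton escape raising pH and dimming pHrodo. ChR2 can acidify lysosomes when V-ATPase is active, possibly by helping it pump faster. These dishes contain bafilomycin, so the pump is blocked and that complication does not apply.

1. Confirm that the puncta are still bright before stimulation, because the channel needs a remaining proton gradient to drain.
2. Record a baseline and then apply the blue light. The red reporter allows you to collect that baseline with little channel activation.
3. Subtract background and divide by the prestimulation fluorescence to obtain F/F0. This compensates for differences in dye loading.
4. Give opsin-free cells the same dye, drug timing and illumination. Bafilomycin causes gradual alkalinisation by itself, and bleaching also lowers the signal.
5. Use the lowest power that separates the two groups clearly, to limit light damage.
6. Pass the batch if light reproducibly dims ChR2 cells more than controls. Record this as alkalinisation in relative units, since pH values would require calibration.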